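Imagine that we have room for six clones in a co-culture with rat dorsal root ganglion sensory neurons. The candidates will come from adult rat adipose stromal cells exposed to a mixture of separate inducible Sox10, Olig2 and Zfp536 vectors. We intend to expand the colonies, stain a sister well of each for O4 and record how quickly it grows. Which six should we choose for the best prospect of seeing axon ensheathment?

Begin with what each clone receives. Separate vectors can leave a founder cell with one, two or three factors.

In these cells, Sox10 alone gives proliferation and O4, but the cells stay flat and few express myelin-associated glycoprotein (MAG). Including Olig2 gives only scattered branched, MAG-positive cells. Including both Olig2 and Zfp536 gives many.

It follows that a fast-growing, O4-positive clone could belong to any of these classes. Selecting on those properties could fill the co-culture with unconverted cells. Small size, branching and MAG together provide a usable distinction, so calculate for each sister well:

Score = small, branched, MAG-positive cells ÷ all cells counted.

Because Sox10 alone yields a few MAG-positive cells, the baseline must include Sox10-only wells as well as vector-only wells. Because branched cells emerge slowly, scoring must wait at least three to four weeks, with colonies easiest to find around six. Because the phenotype disappears without induction, doxycycline must continue into the co-culture, where ensheathment will test function directly.

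Take the six highest-scoring clones that clearly exceed both controls.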